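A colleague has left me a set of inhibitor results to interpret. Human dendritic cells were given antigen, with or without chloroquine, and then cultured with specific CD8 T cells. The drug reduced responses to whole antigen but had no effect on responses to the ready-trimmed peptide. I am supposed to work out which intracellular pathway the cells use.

Before I answer "endosomal," I need to know whether these cells kept their MHC-I. Chloroquine can deplete it at the surface, and a generous peptide dose may conceal that. I will stain the restricting allele under the assay conditions and compare background-corrected drug and vehicle signals, donor by donor. Any loss means I cannot pin the inhibition on processing.

For the pathway, I will rely on inhibitors that leave MHC-I and viability intact. I also want separate answers with and without simultaneous LPS, since TLR4 signals can introduce a proteasome requirement.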